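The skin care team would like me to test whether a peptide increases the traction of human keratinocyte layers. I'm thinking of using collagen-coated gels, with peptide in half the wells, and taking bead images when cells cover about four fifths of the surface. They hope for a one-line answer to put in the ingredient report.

That line might depend on when I look. With U0126, a ureteric bud line on 25 kPa gels goes from weaker than control at about 80% coverage to stronger at 100%, without itself changing detectably. Its closed controls simply pull almost threefold less.

I can't assume keratinocytes either share or escape that pattern. I'll start with peptide and vehicle at both coverages, seeded at two densities and run side by side on one schedule. Absolute traction will show which group shifts. The team will get a result for each coverage.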